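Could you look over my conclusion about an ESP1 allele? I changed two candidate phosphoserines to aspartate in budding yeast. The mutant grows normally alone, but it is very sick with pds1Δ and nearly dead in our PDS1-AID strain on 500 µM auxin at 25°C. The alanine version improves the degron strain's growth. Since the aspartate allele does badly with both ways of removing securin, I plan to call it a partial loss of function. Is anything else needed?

Degron-treated cells can retain some securin and be sick from too much separase activity. The deletion also loses securin's activating role and can be sickened by alleles of either direction, so its agreement proves little.

Before writing, transform the degron strain carrying normal separase with centromeric wild-type ESP1 or empty vector, and spot both on auxin. If the added gene worsens growth, your aspartate allele reads as more active and your alanine allele as less active, reversing your conclusion. If it rescues, this interpretation does not apply. If it has no effect, leave the direction open.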